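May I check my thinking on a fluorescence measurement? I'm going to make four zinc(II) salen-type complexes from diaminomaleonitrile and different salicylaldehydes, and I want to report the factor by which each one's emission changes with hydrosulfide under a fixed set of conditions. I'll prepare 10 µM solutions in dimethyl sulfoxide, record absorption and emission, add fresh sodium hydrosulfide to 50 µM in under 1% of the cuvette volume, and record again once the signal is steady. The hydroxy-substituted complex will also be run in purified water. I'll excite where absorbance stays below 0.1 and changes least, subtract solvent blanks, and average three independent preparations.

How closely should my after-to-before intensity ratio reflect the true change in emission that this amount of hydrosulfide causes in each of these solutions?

Let's imagine that our ratio came out wrong despite clean blanks and agreeing preparations, and work backwards to what they could have missed.

The first candidate is light lost inside the cuvette. With absorbance below 0.1, excitation at the centre is attenuated by at most about 11%, and only the before-to-after difference enters our ratio. A difference of 0.02 costs about 2%. Emitted light can also be reabsorbed where it overlaps the stronger main absorption band, which blanks cannot reveal. An absorbance change of 0.1 there would bias that part of the spectrum by about 12%. However, this mostly affects the blue edge, and our absorption spectra let us spot it and either correct it or read further to the red.

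Next, we might have delivered less hydrosulfide than intended, since the solid is hydrated and its solutions oxidise. A poor bottle would affect all three preparations alike. With sound reagent of known content, fresh stock and a capped cuvette, though, losses should be modest, and they matter little if the response is near saturation.

Finally, hydrosulfide might do something besides bind zinc. In unbuffered water it can shift the pH, and with the hydroxy complex it may deprotonate a phenol or alter aggregation. That would matter if we were claiming a mechanism or selectivity. But we are asking what this addition does to emission in these particular solutions, so those effects are part of the true change.

We should therefore expect the ratio to reflect the true change closely, roughly within 5 to 10%, with dilution contributing under 1%. Your plan is sound. We would report each factor with its solvent, concentrations, excitation wavelength and emission wavelength or range, and treat the water value as specific to unbuffered water.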